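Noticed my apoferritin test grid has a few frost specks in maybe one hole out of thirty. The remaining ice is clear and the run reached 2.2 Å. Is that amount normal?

Yes, that's normal. A few specks in one hole out of thirty is a clean grid, and 2.2 Å shows that your preparation and handling are working well. Skip those holes when picking targets and go ahead with your real sample, using fresh liquid nitrogen, dry tools and quick transfers as usual.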